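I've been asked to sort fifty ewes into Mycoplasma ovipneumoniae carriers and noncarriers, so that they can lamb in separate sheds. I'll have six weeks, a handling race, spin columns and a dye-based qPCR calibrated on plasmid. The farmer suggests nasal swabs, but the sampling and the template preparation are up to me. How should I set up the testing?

My first instinct is to load as much extract as possible. But that also loads as much as possible of everything else, into a reaction whose performance I know only with pure material. If those extras interfere, more sample can mean less signal. I remember that pooling seawater extracts can make positively charged surfactants vanish from a dye test, because negatively charged ones mask them, probably by pairing.

For me, pooling's counterpart would be pipetting in concentrated nasal extract, with whatever remains of the mucus and host cells. The mistakes would be false negatives, and each would put a carrier in the clean shed.

The seawater can't tell me how bad this gets, but the behaviour of sheep swabs is known. Nasal extracts can inhibit so heavily after column purification that 1:10 template reveals several times more positives. Even that can leave most carriers undetected, which is useless for sorting.

I'll therefore take nasopharyngeal swabs, for their greater target yield, lower background DNA and milder inhibition. Each extract gets one neat well and one at 1:10. A correct melt peak in either sends that ewe to the carriers' shed.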